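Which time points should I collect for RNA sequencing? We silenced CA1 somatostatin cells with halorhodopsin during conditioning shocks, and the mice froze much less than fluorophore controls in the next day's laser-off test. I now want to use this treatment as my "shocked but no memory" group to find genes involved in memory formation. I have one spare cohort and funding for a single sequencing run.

Spend the spare cohort on validating that label first. Silencing probably changes which pyramidal cells join the memory, and recall may then require silencing again. Your gene list could end up comparing two groups that both learned.

Train as before, adding opsin mice shocked without light. About 24 hours later, run shock-free sessions in the training context and a clearly novel context, in counterbalanced order. Use two minutes off, three on, and two off, with unchanged fibers, wavelength, and power. Measure laser-off recall last. Somatostatin silencing can evoke freezing in novel surroundings, whereas other manipulations may work only in the training context. Reports are mixed, so try both yourself.

Calculate each animal's light-on percent freezing minus its initial off value, per context. Look for a reversible increase that exceeds the fluorophore controls' change and is missing in mice trained without light.

Finding it in either context rules out "no memory," and your sequencing question becomes how encoding was altered. Uniformly poor recall, with confirmed silencing and controls that learned, supports only "possibly impaired formation or consolidation." Choose time points after that.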